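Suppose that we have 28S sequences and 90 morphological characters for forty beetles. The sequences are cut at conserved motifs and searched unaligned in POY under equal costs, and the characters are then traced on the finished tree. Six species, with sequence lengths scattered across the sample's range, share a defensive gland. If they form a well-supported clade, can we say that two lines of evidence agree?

Agreement calls for care when a method can adjust its own observations, because data fitted toward an answer cannot also confirm it. Direct optimization has that freedom. When morphology contributes to the tree's cost, nucleotides can shift to suit morphological groups, concealing molecular conflict.

For this to happen, however, morphology must be scored during the search. Here it arrives after both tree and alignment have been chosen, so the gland cannot have moved a single nucleotide.

We may therefore read the result in the ordinary way. Report the clade with its Bremer support, show the gland on its branch, and state that the sequences recover the group independently of morphology.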